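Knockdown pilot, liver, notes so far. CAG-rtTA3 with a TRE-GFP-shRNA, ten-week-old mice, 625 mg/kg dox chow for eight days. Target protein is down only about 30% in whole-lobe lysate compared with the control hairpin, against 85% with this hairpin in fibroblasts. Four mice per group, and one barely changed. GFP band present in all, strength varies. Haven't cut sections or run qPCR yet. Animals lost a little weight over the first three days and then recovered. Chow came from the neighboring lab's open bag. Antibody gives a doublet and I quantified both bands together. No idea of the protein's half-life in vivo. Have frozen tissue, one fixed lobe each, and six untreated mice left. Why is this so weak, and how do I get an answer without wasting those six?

My best bet is patchy induction, with uninduced cells diluting good knockdown in the lysate. Variable GFP fits, and either old chow or mosaic transgene expression could cause it. I'll hold the six mice while I section the fixed lobes for GFP, run qPCR on frozen tissue and requantify each band separately.

- If GFP is patchy or weak and tracks with knockdown, induction is limiting. I'll recheck genotypes, especially the nonresponder's, and buy fresh chow. The brief weight loss probably just reflects early food aversion.
- If only one band drops, the other may be nonspecific or an untargeted isoform. Running the fibroblast knockdown lysate alongside should identify the responsive band.
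- If mRNA is well down but both bands persist, the protein is probably long-lived in nondividing hepatocytes and needs longer on dox.
- If GFP is strong throughout but mRNA barely falls, the hairpin may be too weak, particularly if the fibroblasts carried multiple copies. I'd screen alternatives at single copy.

If induction or timing is responsible, I'll give two mice fresh chow for three weeks, with matched controls, keeping four in reserve. Dox at 2 mg/mL in sweetened water is my backup delivery route. If expression stays mosaic, I'll measure knockdown in sorted GFP-positive hepatocytes.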